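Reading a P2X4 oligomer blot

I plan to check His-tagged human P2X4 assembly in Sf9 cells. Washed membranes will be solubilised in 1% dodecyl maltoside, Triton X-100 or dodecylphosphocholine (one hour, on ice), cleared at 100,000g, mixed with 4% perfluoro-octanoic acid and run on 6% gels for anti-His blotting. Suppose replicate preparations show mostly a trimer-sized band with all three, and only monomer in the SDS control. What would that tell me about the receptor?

It would tell you that the His-tagged human P2X4 you extract from Sf9 membranes is mostly assembled into trimers, and that these are stable enough to survive solubilisation in all three detergents. That is the expected subunit arrangement for a P2X receptor.

Perfluoro-octanoic acid is mild enough to preserve many membrane protein complexes during electrophoresis, whereas SDS usually separates their subunits. A trimer-sized band that collapses to monomer in SDS therefore indicates a non-covalent assembly. Each glycosylated subunit is roughly 55 to 60 kDa, so the trimer should run somewhere around 160 to 190 kDa. Sizes on these gels are approximate, but one predominant species at about three times the monomer mass is convincing for this family.

Extraction can distort such an experiment, because a detergent might pull trimers apart or leave them in the 100,000g pellet. Both effects, however, would reduce the trimer signal. They would matter if you saw mainly monomer or very little receptor, and neither explains a dominant trimer band. Any minor monomer band could reflect a little dissociation during handling, in which case the starting material was even more completely assembled than the blot suggests.

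Agreement among the detergents strengthens the reading. Dodecyl maltoside and Triton X-100 are non-ionic, while dodecylphosphocholine is zwitterionic and generally harsher, so the same discrete band in all three is unlikely to be a peculiarity of one micelle. Random aggregation would tend to give a smear, a ladder or material stuck in the well.

The blot reports on the assembly of the solubilised receptor, with ATP binding and channel activity being separate measurements. For keeping P2X4 trimeric through extraction, any of the three detergents is suitable.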